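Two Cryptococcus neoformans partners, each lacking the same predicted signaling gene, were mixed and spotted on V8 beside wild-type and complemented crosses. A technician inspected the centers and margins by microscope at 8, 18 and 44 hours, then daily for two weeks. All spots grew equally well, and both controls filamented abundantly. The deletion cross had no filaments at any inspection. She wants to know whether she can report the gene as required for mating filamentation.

She can, and the reason follows from what a spot records. The filaments visible on a given day reflect both when production began and how much growth followed. A thin late fringe can therefore come from a feeble response or from one that ran early. That is when spots mislead: a mutant lacking a repressor can filament by about 8 hours and later trail wild type. Direction must then be judged from onset and the sparse interior of a diluted spread. Labs have had mixed results with that reversal, so it needs checking in any strain with a reduced fringe.

Here, however, no filaments appeared at any time. A premature response would have left some at the early inspections. Normal growth argues against simple sickness, the wild type shows that the medium worked, and complementation ties the defect to the gene.

Ordinary spots are adequate for such a complete block. She should score replicate spots as positive or negative, photograph them beside both controls, and report that the gene is required for mating filamentation under these conditions.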